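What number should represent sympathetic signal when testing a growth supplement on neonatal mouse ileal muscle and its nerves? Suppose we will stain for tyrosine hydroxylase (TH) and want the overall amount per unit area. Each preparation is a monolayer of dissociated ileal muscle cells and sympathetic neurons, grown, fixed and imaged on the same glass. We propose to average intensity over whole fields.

Each pixel records background plus TH fluorescence. Summing N pixels, subtracting N times the background and dividing by N gives the mean TH signal, which is proportional to signal per area.

Such averages are comparable when they cover equivalent structures. In cleared neonatal ileum, images show that this can fail through unnoticed loss of outer wall and inclusion of bright mesenteric bundles. A dissociated monolayer has neither a layered wall nor a mesentery, so neither term enters the sum. Use background-subtracted whole-field means, averaged per culture, to compare the conditions.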